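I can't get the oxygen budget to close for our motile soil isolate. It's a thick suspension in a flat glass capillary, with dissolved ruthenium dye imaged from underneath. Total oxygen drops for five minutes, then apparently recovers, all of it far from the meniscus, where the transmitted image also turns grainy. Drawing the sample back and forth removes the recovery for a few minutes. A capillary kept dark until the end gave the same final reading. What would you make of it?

I think the recovery is optical. The cells far from the meniscus probably run out of oxygen at about five minutes, stop swimming, then clump and settle. Seen from underneath, that layer shades the dye above it, and the dimming gets converted into more oxygen. This fits the graininess and the reset on mixing, while your dark control rules out bleaching.

Less likely, the clumps bind and quench the dye. Bioconvection could also make patterns and carry real oxygen, but you would see moving plumes connected to the oxygenated region.

I would check in this order:

- Once the recovery appears, focus from floor to ceiling in transmitted light, looking for stationary cells on the bottom. Then gently turn the capillary over. A shading layer is now on top, so the signal should jump up and fade as it resettles.
- Seal a completely filled capillary with no bubbles. Any recovery without an oxygen source is an artefact.
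- Spin down a dyed suspension and compare the supernatant with cell-free dye, both aerated. A substantial loss indicates binding, in which case try an encapsulated probe.
- If the grains move, add 1 µm tracer beads to look for circulation. A shallower capillary will suppress it.

For the data you already have, take the respiration rate from the initial decline. If the checks confirm settling, outline the settled region in every transmitted frame, since its boundary can move. Mask it and report it as inferred anoxic. Convert and integrate only where cells still swim, checking that oxygen falls to about zero at the boundary, and remember to include the continuing influx at the meniscus.

For the next run, use a capillary about 50 to 100 µm deep and dilute the cells threefold or so, accepting slower depletion. Add an oxygen-insensitive reference dye, such as fluorescein in well-buffered medium, and calibrate the ratio with cells present. If both channels dim together, that confirms shading. Keep masking any settled region, though, because well-mixed standards don't reproduce the layer, and it may dim the two colours unequally. If you need a direct measurement there, lifetime imaging is the best fallback.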